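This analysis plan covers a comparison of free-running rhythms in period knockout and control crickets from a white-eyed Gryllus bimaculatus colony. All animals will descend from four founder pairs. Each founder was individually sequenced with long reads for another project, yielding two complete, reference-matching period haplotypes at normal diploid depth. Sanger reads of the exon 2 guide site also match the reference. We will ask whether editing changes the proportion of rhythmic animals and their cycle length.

A clean target trace can mislead when an inherited deletion removes a primer site and leaves only one chromosome to be read. Here, sequence and copy number are already verified across the gene in all eight founders themselves, so no additional founder screening is needed.

We will breed the pairs as planned, genotype edits in the usual way, and use uninjected descendants as controls. We will record activity in constant darkness, compare the proportions that are rhythmic, and compare cycle length among rhythmic animals, accounting for family.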